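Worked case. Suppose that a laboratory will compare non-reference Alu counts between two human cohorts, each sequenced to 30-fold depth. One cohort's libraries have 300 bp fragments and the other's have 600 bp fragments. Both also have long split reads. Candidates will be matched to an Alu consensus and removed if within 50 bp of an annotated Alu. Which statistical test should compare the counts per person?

Notice first that the filter has a fixed scope, while the reach of the measurement differs between groups. Background that escapes such a filter can differ too, and a statistical test cannot distinguish that from biology. Background from unlisted relatives of the target escapes in both groups.

Here, normal pairs extending into reference Alus imply false insertions at distances set by fragment length. The 600 bp cohort will probably look richer in insertions. Both counts can also include 7SL RNA loci, which match their descendant Alu but carry an srpRNA label.

The counts must be repaired before a test is chosen. Exclude candidates of every evidence type within 200 bp of 7SLRNA annotations. For pair-only calls, mask one fragment length on either side of reference Alus. In this comparison, use an upper percentile of the longer libraries for both cohorts, so that the same territory is searched. Retain calls with uniquely anchored long split reads inside that wide mask, and compare the cohorts separately for each evidence type.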